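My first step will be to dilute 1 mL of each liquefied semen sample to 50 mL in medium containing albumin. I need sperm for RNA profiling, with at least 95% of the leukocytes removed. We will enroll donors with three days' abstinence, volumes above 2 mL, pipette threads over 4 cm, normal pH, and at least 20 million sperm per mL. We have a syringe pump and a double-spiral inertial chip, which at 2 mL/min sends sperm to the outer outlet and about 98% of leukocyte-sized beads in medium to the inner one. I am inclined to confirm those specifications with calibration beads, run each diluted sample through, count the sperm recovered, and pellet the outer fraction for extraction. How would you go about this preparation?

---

Pipette threads over 4 cm are well beyond the usual 2 cm limit, so every enrolled sample will be hyperviscous and elastic even after liquefaction. The chip's 98% figure describes beads in plain medium, where inertial lift and the circulation in a curved channel set each particle's position. Elastic fluid adds another sideways force that can move leukocytes toward the sperm stream.

Fiftyfold dilution leaves 2% seminal plasma. That should bring viscosity close to that of medium, so pump load is a minor concern, but elasticity from long molecules can survive dilution. For an illustrative channel measuring 500 by 100 micrometers, 2 mL/min gives about 0.7 m/s and shear rates above 10,000 per second. Molecules taking just one millisecond to relax would then be deformed ten times faster than they recover, which could shift focusing. Leakage need only rise from 2% to above 5% to miss the target, and neither beads in medium nor sperm counts would reveal it.

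Crowding is much less troubling. Even 100 million sperm per mL becomes 2 million after dilution, far below 1% by volume, so collisions should barely disturb separation. Leukocytes do vary more in size and softness than beads, however, and small lymphocytes may follow sperm. Each carries roughly a hundred times as much RNA as a sperm or more, so modest carryover could distort the profile.

Residual elasticity is therefore a substantial risk, although its size in this chip is uncertain. Remove the seminal plasma before sorting: dilute as planned, centrifuge at about 500 g for 15 minutes, discard the supernatant, and resuspend in 50 mL of fresh medium. After the bead calibration, run the washed cells at 2 mL/min. Alongside the sperm counts, count CD45-stained leukocytes in concentrated aliquots of the input and outer fraction, starting with the first donor, and extract only fractions showing at least 95% removal of total leukocytes.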